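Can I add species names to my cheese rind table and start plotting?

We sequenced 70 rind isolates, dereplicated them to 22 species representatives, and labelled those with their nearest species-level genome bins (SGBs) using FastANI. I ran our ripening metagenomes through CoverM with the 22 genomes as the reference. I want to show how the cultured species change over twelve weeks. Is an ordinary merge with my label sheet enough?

Yes, merge on the genome identifier and plot.

Extra work is needed when the abundance table comes from a marker-based tool such as MetaPhlAn. That tool assigns organisms to bins by its own criteria, which can consistently differ from a FastANI assignment. People in that position should feed it simulated isolate reads to discover which rows to use.

Your CoverM reference was your own 22 genomes, so the link between genome and abundance was made during mapping. Changing an SGB label would change the legend while leaving the curve attached to the same assembly. A profiler check has nothing to repair here.

Make sure the identifiers are spelled alike in both files and that 22 genomes survive the merge. Plot relative abundance against ripening week, showing replicate cheeses if you have them. Include the unmapped fraction so readers can see how much of the data your collection leaves unexplained. Describe each curve as a species, since related strains in the rind will also map to its representative.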